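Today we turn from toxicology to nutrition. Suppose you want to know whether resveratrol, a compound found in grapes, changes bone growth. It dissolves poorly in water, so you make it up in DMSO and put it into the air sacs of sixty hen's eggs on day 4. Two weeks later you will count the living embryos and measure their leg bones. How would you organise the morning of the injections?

Most of you would build an assembly line: inject sixty, seal sixty, and let them stand while the liquid soaks in. But picture the inside. The young embryo rides on top of the yolk, and with the blunt end up, it sits right under your DMSO. A few minutes there is said to cost embryos, controls included. You would be measuring fewer bones, perhaps from only the hardiest animals.

Now tip the egg over. The yolk rotates, carrying the embryo towards the upper side, while the air sac stays at the end.

So have your wax melted, your labels written and your treatments interleaved. Take one egg, disinfect it, drill, and place 20 µl on the intact membrane. Seal it and lay it down within seconds. Only then may you reach for your pen or another egg. It stays lying down in the incubator too.

I should say that this is bench wisdom, and the explanation is unproven. Test your own hands first by comparing DMSO-treated eggs with untouched ones. And if the bones look unchanged, confirm that resveratrol actually reached the tissues.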